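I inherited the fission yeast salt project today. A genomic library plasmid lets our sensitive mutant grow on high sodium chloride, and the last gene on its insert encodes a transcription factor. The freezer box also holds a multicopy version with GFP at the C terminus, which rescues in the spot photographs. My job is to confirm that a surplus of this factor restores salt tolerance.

Has anyone tested the ordinary protein? A gene at the insert's edge may lack its stop codon and acquire a vector-encoded tail. GFP changes that same end, so the two rescues could share one artifact. I'll sequence both junctions and translate any frame entering the vector through to its stop. Then I'll put the complete, untagged gene, with its own promoter and 3′ UTR, into the same vector and spot it alongside both plasmids and empty vector. I can credit surplus normal protein only if that clone rescues comparably.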